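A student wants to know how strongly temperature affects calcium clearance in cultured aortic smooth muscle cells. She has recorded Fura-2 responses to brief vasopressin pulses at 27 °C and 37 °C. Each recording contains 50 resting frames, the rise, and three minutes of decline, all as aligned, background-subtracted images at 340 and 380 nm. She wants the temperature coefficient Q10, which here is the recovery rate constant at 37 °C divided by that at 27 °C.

Model each intensity as a calcium-dependent brightness S multiplied by its own fading term:

F340(t) = S340(t)·exp(−k340·t)

F380(t) = S380(t)·exp(−k380·t)

Dividing gives R(t) = Rc(t)·exp(−bt), where Rc = S340/S380 and b = k340 − k380. Fading therefore cancels only if the rates match. Otherwise, positive b hastens apparent recovery and negative b slows it. Subtracting a constant cannot remove this factor, so the error passes into Q10.

At rest, Rc is a constant a, and the ratio reduces to D(t) = a·exp(−bt). Fitting this to each recording's field-averaged pre-stimulus ratio yields b, provided that stretch is long and quiet. The final frames do not qualify, because lingering calcium means Rc may not equal a there.

Since D(0)/D(t) = exp(bt), extrapolation recovers every cell's signal:

Rc(t) = R(t)·D(0)/D(t)

Subtract the corrected resting mean, then fit A·exp[−(t − tp)/τ] from the peak A at time tp. The rate constant is 1/τ, so Q10 = τ27/τ37.

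Test the extrapolation by confirming that nonresponding cells remain flat, and carry the uncertainty in each b through to Q10.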